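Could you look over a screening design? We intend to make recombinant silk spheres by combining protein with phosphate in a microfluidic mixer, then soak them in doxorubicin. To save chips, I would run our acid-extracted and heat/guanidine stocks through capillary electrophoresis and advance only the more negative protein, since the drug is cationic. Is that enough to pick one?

That screen could discard your better carrier. In bulk salting-out, acid-purified silk is less negative while dissolved, yet gives spheres about twice as negative that load roughly 70% more doxorubicin. This is known for one MS2(9x) batch, so check it in your mixer.

Run both stocks through the chip, dialyze, and soak equal sphere masses in aqueous drug overnight. Divide the drug lost from the supernatant by sphere mass. Check the acid stock's A260/A280 too, because leftover nucleic acid also binds doxorubicin. Advance the clean stock whose spheres take up more.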